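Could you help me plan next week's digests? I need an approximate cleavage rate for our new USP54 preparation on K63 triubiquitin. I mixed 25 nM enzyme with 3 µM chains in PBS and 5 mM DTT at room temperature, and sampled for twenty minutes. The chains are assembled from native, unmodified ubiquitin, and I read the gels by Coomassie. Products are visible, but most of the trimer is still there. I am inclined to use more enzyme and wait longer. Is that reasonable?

Yes, go ahead. Raising the enzyme concentration is misleading when USP54 is acting on FlAsH-labeled chains, because that dye impairs it and the extra enzyme covers up the loss. Your chains are unmodified and meet no dye until the reaction is over, so that cannot be happening. You are simply using about a twelfth of the usual starting concentration.

Here is how I would proceed.

1. Keep the substrate at 3 µM, with the same buffer and temperature. Set up reactions at 100, 300 and 600 nM USP54, plus one without enzyme. The 300 nM reaction is the standard starting point, and the others bracket it.
2. Take a zero sample, then withdraw equal volumes at 1, 2, 5, 10, 20, 40 and 60 minutes. Stop each immediately in SDS sample buffer.
3. Resolve the samples on 4–12% Bis-Tris gels, stain with Coomassie, and image without saturating the bands.
4. Pick the concentration that gives several early points at low conversion and a clear loss of trimer by the end. Shift the sampling times if necessary, then repeat that condition to see how well it reproduces.
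5. Divide each trimer band by the zero sample and fit those fractions to exp(−k_obs·t). Quote k_obs as an apparent rate, together with both concentrations, the buffer and the temperature.

Do not worry if diubiquitin builds up. USP54 cuts it more slowly than the trimer, so there is no need to keep adding enzyme until only monomer remains.

These gels will not tell you which bond goes first, because either cut produces the same sizes of unlabeled product. You only asked for a rough rate, however, and the substrate you already have is suitable for that.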